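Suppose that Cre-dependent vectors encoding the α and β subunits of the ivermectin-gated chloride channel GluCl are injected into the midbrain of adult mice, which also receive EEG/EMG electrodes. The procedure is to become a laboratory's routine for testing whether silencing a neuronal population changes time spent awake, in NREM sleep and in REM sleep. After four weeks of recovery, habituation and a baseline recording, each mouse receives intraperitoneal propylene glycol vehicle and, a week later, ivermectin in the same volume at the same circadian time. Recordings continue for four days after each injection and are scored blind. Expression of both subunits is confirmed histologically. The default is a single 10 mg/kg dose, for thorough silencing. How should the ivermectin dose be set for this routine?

A suitable dose must silence the targeted neurons while leaving sleep otherwise unchanged. Histology establishes that both subunits are present, habituation limits handling effects, and matched volume and circadian time account for the injection itself. Giving vehicle first avoids carryover from a slowly cleared drug. None of these measures, however, shows what ivermectin does without GluCl.

The method relies on GluCl responding to less ivermectin than native mammalian channels do, helped by P-glycoprotein keeping brain concentrations low. That selectivity is relative. Ivermectin must enter the brain to work, and it also modulates GABA-A and glycine receptors, which participate in sleep and muscle tone. A dose that leaves a mouse looking normal in a brief behavioral test could still shift NREM sleep, REM sleep or their daily distribution over four days of recording.

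At 10 mg/kg, about fifty times a conventional antiparasitic dose, such effects cannot be assumed negligible. Every mouse in the plan expresses the channel, so a direct drug effect would appear in the same comparison as silencing. It could then recur in every population tested and be credited to each in turn.

Simply choosing a lower dose risks inadequate silencing. Keeping 10 mg/kg and subtracting a control response is also unsatisfactory, because silencing may have different consequences in a brain whose sleep is already disturbed. Both limits of the useful range therefore need measuring before the routine is fixed.

The dose should be set by a one-time titration, for example at 1, 2.5, 5 and 10 mg/kg in separate groups. Mice lacking functional GluCl should undergo the same surgery, injection sequence and four-day recordings to establish which doses leave sleep unchanged, while neuronal recordings in expressing mice establish which doses suppress firing. The routine should adopt the lowest dose that meets both conditions, expected to be below 10 mg/kg, and should proceed only if such a dose exists.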